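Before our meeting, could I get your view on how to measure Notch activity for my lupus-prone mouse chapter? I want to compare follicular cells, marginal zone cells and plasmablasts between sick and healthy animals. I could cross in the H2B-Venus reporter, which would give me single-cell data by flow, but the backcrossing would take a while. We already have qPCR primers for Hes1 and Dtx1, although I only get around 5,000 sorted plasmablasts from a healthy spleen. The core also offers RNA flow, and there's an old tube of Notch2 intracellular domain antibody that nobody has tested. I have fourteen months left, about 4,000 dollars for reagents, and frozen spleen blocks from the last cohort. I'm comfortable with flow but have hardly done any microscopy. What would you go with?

I'd sort the three populations and run qPCR for Hes1 and Dtx1. Five thousand plasmablasts is enough for a few genes, and it fits your skills, budget and deadline.

Sort equal numbers of each population directly into lysis buffer, use a low-input kit and two reference genes checked across subsets, and aim for six to eight age- and sex-matched mice per group. Keep cells cold and avoid EDTA, which can activate Notch. Pilot it first: marginal zone cells should clearly exceed follicular cells, and a mouse treated with a gamma-secretase inhibitor will show how much signal depends on Notch. If plasmablast Cts exceed about 32, add 10 to 14 cycles of targeted preamplification.

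As for the alternatives:

- RNA flow is the best follow-up if you need to know whether only some cells are signaling. Reserve about 1,500 dollars, subject to the core's quote.
- I'd skip the reporter. Backcrossing would consume most of your time, and H2B-Venus reflects division history as well as signaling. It also appears to fade with plasmablast differentiation, and many marginal zone cells are dim despite high Hes1, so it could understate past signaling in two of your three populations.
- The antibody merits one trial at most, because unless it is cleavage-specific, it also detects inactive receptor.
- The frozen blocks could support core-run RNAscope if location becomes important.

Check your sort gates in sick mice early, since CD21 and CD23 shift in lupus. Adding CD1d helps identify marginal zone cells.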